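It would be easy to call milk clean after finding no fluorinated pollutants in the final eluate from amine-coated magnetic particles. Yet an earlier acetone wash, meant for fat, can strip off most of the long-chain compounds, probably because they are held partly by hydrophobic attraction.

I also read about worms homogenized without detergent. Even a slow spin removes membranes and their attached proteins, so a mutant that shifts a protein into that debris seems to have less of it. In both cases, tidying the sample throws out the target.

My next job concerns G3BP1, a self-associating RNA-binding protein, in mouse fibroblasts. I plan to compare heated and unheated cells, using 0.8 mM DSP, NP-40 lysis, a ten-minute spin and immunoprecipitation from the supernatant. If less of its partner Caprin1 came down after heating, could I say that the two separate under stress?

I would be discarding a fraction unseen, and when the state of a molecule decides where it goes, the remainder misrepresents the whole. My pellet corresponds to the acetone wash, and heating to the worm mutation. If stress gathers both proteins into larger assemblies that sediment after crosslinking, I could report separation just when they are clustering. Unlike the worm blot, my experiment cannot use everything boiled together in reducing buffer, because I need intact, soluble complexes.

That makes the dose my concern. An FMRP fragment is mostly insoluble at 0.5–1 mM DSP, probably through network formation, but soluble at 1–10 µM. G3BP1 may or may not follow it. I will centre a pilot on 10 µM for 30 minutes at room temperature, covering zero and 0.5–100 µM, well beyond a few twofold dilutions. After blotting equal cell equivalents of both fractions, I will take the highest dose that leaves both proteins' pellet-to-soluble ratios at their uncrosslinked values, with and without heat.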